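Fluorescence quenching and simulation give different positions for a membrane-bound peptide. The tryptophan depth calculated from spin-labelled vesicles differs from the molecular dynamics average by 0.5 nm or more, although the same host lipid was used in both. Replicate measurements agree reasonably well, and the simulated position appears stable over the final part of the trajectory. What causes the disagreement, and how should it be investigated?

The likeliest cause is that the two methods measure different things. Quenching gives an apparent depth weighted by fluorescence and proximity to mobile labels, usually calculated with fixed label positions, while the simulation gives a geometric average. That can account for a few ångströms, so a gap of 0.5 nm or more may have a second contributor.

Start with the data you already have. Check that both depths describe the indole ring relative to the bilayer centre, then plot the full simulated distribution. Estimate the quenching it would produce using published label depth distributions, and compare that with the measured intensity ratios. If they agree, the problem lies in the conversion to depth.

The next suspect is incomplete sampling. A stable position can simply be a trapped one, because insertion and refolding can take many microseconds. Run at least three replicas each from surface and inserted starting positions, aiming for about a microsecond apiece initially. If the depth depends on the start, use enhanced sampling, such as umbrella sampling with replica exchange. If the runs converge, check protonation, terminal charges and helicity against your sample, then try a second force field.

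On the experimental side, good replicates can share a systematic error. Free peptide dilutes the quenching, so titrate lipid until the spectrum stops changing. Verify spin content by EPR, and use at least three phospholipid label depths with distribution analysis. Match the peptide-to-lipid ratio in both methods too, since crowding can change insertion. If the gap survives, simulate bilayers containing the labelled lipids, as 10 to 15 mol% can alter packing.

For a quick independent check, look at the emission maximum and acrylamide accessibility. Emission near 325 to 330 nm with strong protection favours burial, while 340 to 350 nm favours a hydrated site. If the two depth distributions overlap substantially after these checks, report both with their widths.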